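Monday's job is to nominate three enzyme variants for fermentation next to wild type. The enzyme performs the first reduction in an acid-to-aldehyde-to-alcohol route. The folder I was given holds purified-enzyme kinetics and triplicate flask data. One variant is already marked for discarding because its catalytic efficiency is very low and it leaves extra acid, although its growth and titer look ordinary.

Ordinary titer from so slow an enzyme is actually my reason to keep it. Higher flux in the fermenter could swamp faster strains with toxic aldehyde while sparing this one. Acid can't settle the matter, since surplus aldehyde can turn back into acid.

I need a spread of rates. Among variants that grow and produce normally, I'll compute v = kcat × S/(Km + S) over plausible substrate concentrations, then nominate the slowest, the highest producer and one covering the largest gap. Precedent is slim, so if slow wins, I'll see whether lowering wild-type expression helps too.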